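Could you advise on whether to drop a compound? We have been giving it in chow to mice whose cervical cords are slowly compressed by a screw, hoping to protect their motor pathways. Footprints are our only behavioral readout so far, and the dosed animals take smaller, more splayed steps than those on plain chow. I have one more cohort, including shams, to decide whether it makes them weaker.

Small, splayed steps arise both from weakness and from guarding painful paws, so a compound that protects movement but heightens pain can look harmful to motor function. Before dropping it, pair footprints with von Frey and tail flick tests at baseline and fortnightly. Decide motor benefit against matched shams using final swim speed, which minimizes paw loading, and rotarod, withheld until the end lest practice become therapy. Better performance with greater sensitivity points to guarding, while poorer performance supports weakness. Evidence for guarding is slim, so check whether a non-sedating analgesic restores stepping.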